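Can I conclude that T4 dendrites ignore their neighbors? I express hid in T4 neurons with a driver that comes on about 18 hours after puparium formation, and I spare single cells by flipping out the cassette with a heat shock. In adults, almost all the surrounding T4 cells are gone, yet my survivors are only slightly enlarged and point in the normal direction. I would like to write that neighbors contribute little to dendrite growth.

Most people would first quantify the adult ablation and, finding it nearly complete, accept that conclusion. However, T4 dendrites grow from about 36 to 72 hours after puparium formation, and your survivors may have been surrounded throughout. Hid has to accumulate, the cells have to die, and their remains have to be cleared. With an onset like yours, provisionally expect half the membrane signal to be there when growth ends, over 50 hours later. That material may still supply contact cues.

Here is what I would do.

1. Add a driver that starts around puparium formation, a day and a half before growth. Give the heat shock after the cells are born but before that driver activates. You may get fewer isolated survivors.
2. Coexpress membrane GFP with hid under each driver. Image these brains and controls lacking hid at 36, 54 and 72 hours, and as adults.
3. In a consistent region and depth, calculate R = mean GFP / mean neuropil counterstain for every brain. Then calculate loss = 1 − mean R(ablated) / mean R(control). Use controls from the same stage, since expression changes with age.
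4. Choose the driver with the greatest loss between 36 and 72 hours. This matters most, because drivers that look identical in adults can be far apart here.
5. Confirm that it preserves neuropil layers and input targeting. Killing both T4 and T5 from late larval life, for instance, prevents the lobula plate from forming.
6. Compare survivors between drivers. More overgrowth with earlier removal suggests that lingering neighbors masked the effect. Unchanged orientation supports independence only for the hours when neighbors were largely absent.

The estimate of one half rests on few brains, so rely on your own curve. Your drivers may also differ in strength, and GFP cannot separate living cells from debris without soma counts or caspase staining.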